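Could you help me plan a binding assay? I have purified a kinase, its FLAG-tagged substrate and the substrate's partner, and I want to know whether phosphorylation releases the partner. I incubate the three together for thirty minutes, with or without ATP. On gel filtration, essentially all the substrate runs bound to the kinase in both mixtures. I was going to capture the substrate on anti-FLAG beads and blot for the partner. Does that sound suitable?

Yes, use the FLAG beads. A subunit makes poor bait when the kinase occupies a tiny share of the complexes, because the untouched majority swamps any change. One then has to capture the kinase. Your gel filtration shows that nearly every substrate molecule is occupied, so both baits would sample the same population. If half the bound complexes release their partner, your signal will fall by about half.

1. Split one master mix containing magnesium into reactions with ATP, without ATP, and with ATP plus a kinase inhibitor.
2. After incubation, add enough beads to capture the substrate, and save the unbound material.
3. Wash all samples briefly and identically. Include a mixture lacking substrate to measure how much partner sticks to the resin.
4. Blot for partner and substrate within the linear range of detection, and compare partner per substrate across independent reactions.

Release should lower that ratio and increase unbound partner, and the inhibitor should prevent both. If the ratio holds and you have confirmed efficient phosphorylation, you can reasonably conclude that little release occurs under these conditions.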